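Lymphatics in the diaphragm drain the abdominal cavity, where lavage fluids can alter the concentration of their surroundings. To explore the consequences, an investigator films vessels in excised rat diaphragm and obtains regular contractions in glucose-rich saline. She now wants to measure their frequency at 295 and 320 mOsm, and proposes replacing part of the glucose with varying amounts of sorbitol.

Choose mannitol for the replacement. Sorbitol alone slows these vessels by about a fifth to a half, so varying it confuses dose with osmolarity. High glucose can also inhibit lymphatics, so first compare the saline with a version containing about 5 mM, then equilibrate at a non-suppressive level without mannitol. Hold test solutions at 16.5 mM glucose, provided it passes that check, and confirm that the mannitol control matches glucose-only saline at equal osmolarity. Finish baseline and challenge within about 20 minutes of first adding mannitol, after which frequency becomes unreliable.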